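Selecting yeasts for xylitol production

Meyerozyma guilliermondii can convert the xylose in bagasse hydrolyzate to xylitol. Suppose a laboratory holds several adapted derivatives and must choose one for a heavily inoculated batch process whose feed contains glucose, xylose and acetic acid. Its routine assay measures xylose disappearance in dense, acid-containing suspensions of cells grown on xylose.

This assay measures how fast an induced cell works. The process also demands that a cell become induced, after using glucose and while exposed to acid. Adaptation can improve either ability, so the best strain by one measure may be mediocre by the other.

To measure both, raise every derivative and its parent on glucose and, separately, on xylose. Collect the cells at the same growth stage before the sugar is depleted, wash them, and suspend them at equal density in xylose medium with and without acetic acid. Keep pH and aeration constant. Specific uptake is the xylose concentration consumed divided by the product of time and mean biomass concentration. Count time from inoculation, because trimming the lag removes the trait being sought.

Prepare a separate ranking for each growth sugar. When they conflict, prefer the glucose-grown ranking for this feed, then verify xylitol yield and volumetric productivity in hydrolyzate. The case for such reversals rests on limited evidence in Scheffersomyces stipitis, and the paired assay is how to learn whether another species behaves similarly.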